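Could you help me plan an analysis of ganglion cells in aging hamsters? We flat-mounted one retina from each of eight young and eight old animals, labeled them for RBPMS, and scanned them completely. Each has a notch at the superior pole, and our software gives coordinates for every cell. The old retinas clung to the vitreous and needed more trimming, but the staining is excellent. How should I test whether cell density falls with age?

Most people would divide each count by that mount's area. However, trimming removes the periphery, where ganglion cells are sparse, so the remainder looks denser even with perfect counting. Your extra trimming could conceal a decline with age. Totals err the other way, because the discarded tissue held some cells. Compare the same anatomical territory in all sixteen retinas.

1. Put the scans on one spatial scale. Mark each optic disc and outline the tissue, leaving out the relief cuts.
2. Give each tissue pixel a distance from the disc and an angle from the notch.
3. Close the cuts, whose differing positions would otherwise eat into the overlap. Group pixels into thin concentric rings, sort each ring by angle, and remove the empty pixels inside cuts. Lay each ring out as a centered row, keeping cell counts attached to their pixels. Leave holes and folds in place as missing data.
4. Align all the transformed masks, young and old together, at the disc. Keep only positions present in every mask. This is the step that makes the comparison fair.
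5. Divide each retina's count in that shared region by the region's area, and compare ages using one value per hamster.

Next, treat the union of the masks as an approximately intact retina. Subtract each mount's area from the union's area to see whether the old group lacks more tissue. Inspect the margins too, since eye size and shrinkage also affect area.

Report whole-mount and shared-region densities together. If the age difference changes between them, unequal coverage may be responsible. You can also subtract the mean young density map from each retina's map to look for recurring local deficits. Your conclusion will apply only to the shared region, so leave the question of far-peripheral loss open.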